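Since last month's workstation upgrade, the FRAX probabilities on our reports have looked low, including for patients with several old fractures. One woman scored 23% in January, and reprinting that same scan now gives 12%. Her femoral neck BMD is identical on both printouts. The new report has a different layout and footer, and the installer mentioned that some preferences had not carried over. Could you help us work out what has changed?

The upgrade has most likely reset the FRAX country or ethnicity model. That would lower scores across the board, and some models give about half the risk of others for identical inputs. The next suspect is that the history fields no longer reach the calculator, so previous fracture defaults to "no".

Compare the model name and listed risk factors on her two printouts, including the footer. Then enter her January details into the FRAX website using your correct country. If that gives 23%, remove her fracture and other risk factors. Getting about 12% points to lost history, while getting it with her history intact under the workstation's current model points to the country setting. Reprinting a patient with no risk factors also helps, since lost history would leave that score unchanged.

If neither explains it, check the T-score, scanner make and any TBS adjustment, and confirm that the new layout is showing major fracture risk rather than hip risk.

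Have the installer restore the setting or field mapping, then confirm that five to ten older scans reproduce their original scores. Use the website until they do, and keep the original reports from being overwritten.

Recalculate everything issued since the upgrade and send amended reports, starting with patients who cross a treatment threshold, because a drop this large could have left someone untreated.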